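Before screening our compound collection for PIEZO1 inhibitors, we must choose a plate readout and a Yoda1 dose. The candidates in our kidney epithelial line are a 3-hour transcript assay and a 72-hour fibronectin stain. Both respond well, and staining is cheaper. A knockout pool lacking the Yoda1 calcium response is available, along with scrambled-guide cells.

1. Measure how much of each candidate signal survives knockout, because a selective inhibitor cannot be expected to remove a channel-independent response. Across doses, calculate R = log(Yoda1/vehicle in knockout) / log(Yoda1/vehicle in scrambled cells). Use time-matched vehicles and at least three independent, side-by-side runs.
2. Do this despite the absent calcium signal, which describes only minutes of activity. Multi-day effects frequently require PIEZO1, but protein induction can outlast the loss of most early transcription. Outcomes are inconsistent across labs, so qualify the assay locally.
3. Genotype the pool, recheck calcium at each passage and the top dose, and confirm responses to unrelated stimuli. These checks expose drifting or unhealthy cultures.
4. Estimate uncertainty and test the genotype-by-treatment interaction within runs, since small control responses give unreliable ratios.
5. Take any residual into validated null clones before recording it as off-target, as the pool may contain working channels.
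6. Select a readout and dose with strong induction and R near zero, then confirm with siRNA. Choose staining only if it qualifies, or real inhibitors may look weak.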